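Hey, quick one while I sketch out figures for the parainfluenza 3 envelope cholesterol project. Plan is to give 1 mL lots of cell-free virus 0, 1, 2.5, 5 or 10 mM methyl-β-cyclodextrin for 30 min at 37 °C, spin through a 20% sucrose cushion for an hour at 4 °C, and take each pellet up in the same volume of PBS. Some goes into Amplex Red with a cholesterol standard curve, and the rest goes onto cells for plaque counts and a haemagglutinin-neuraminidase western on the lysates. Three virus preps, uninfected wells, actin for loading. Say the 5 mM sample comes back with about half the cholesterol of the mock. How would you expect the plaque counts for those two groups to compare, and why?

Picture a virion in the 5 mM tube. Within minutes, cyclodextrin starts drawing cholesterol from its envelope, which it cannot replace. The cold spin leaves nearly all the cyclodextrin above the cushion, so little travels on to deplete your cells, and PBS offers no fresh cholesterol. The virion therefore reaches the monolayer still depleted. Its HN should still bind sialic acid, but F now works in a differently packed membrane that supports fusion less well.

Could it simply have broken along the way? Cyclodextrin extracts sterol much more readily than phospholipid, and HN and F are anchored through the bilayer. Explaining a severalfold drop would require most particles to rupture, lose their spikes or fail to pellet, which is unlikely with half the cholesterol remaining. Damage is more plausible at 10 mM. Blotting a little resuspended pellet for HN would confirm comparable recovery, since your lysate blot reports infection.

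I'd expect clearly fewer plaques at 5 mM than in the mock, severalfold fewer as a rough guess, with weaker HN in the lysates. The likeliest reason is that cholesterol-poor envelopes enter cells less efficiently, though the drop needn't be proportional to cholesterol loss. Plaques that do form should be normal in size, because progeny bud from untreated cells.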